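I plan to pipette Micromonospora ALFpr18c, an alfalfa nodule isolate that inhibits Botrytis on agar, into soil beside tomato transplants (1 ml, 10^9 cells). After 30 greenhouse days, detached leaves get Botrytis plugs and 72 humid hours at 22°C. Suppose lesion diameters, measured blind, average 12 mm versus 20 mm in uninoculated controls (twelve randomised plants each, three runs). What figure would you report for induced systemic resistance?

Attributing protection to the plant requires that the bacterium and the fungus remain apart. Since this isolate inhibits Botrytis on agar, the main alternative is that it reaches the leaves during the 30 days and acts there directly. To shrink lesions from 20 to 12 mm against a vigorous plug inoculum, it would need a substantial, active population in the challenged leaves. Micromonospora is a slow-growing, filamentous soil and root organism with non-motile spores, and pipetting it into soil gives it little access to foliage. A few cells might arrive by splash or internally, but enough to produce this effect is unlikely. Transport of an inhibitory dose of antifungal metabolite from the roots is similarly improbable. Plating leaf homogenates would document the separation.

Detachment and humid incubation may alter leaf defences, but both groups experience them equally, and a primed state established beforehand can persist through 72 hours.

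The figure to report is a 40% reduction in mean lesion diameter, calculated as (20 − 12)/20, as evidence of induced systemic resistance in a detached-leaf assay. For roughly circular lesions this corresponds to about 64% less area, but diameter is the measured quantity and should be the headline figure.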